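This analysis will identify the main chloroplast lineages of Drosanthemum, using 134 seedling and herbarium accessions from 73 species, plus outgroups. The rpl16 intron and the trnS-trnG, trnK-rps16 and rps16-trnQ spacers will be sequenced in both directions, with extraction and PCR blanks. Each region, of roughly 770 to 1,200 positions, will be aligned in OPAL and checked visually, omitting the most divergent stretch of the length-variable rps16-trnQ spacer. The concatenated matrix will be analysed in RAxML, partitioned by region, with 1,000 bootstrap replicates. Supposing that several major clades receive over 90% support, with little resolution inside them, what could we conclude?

Concatenated likelihood analysis assumes that the regions share one history and that aligned positions are homologous. The first assumption often fails for nuclear genes, but these four regions belong to the plastid genome, which in flowering plants is usually inherited from one parent as an effectively non-recombining unit. Nothing given suggests that Drosanthemum is an exception. Real conflict among the regions is therefore unlikely, and partitioning changes only how substitution patterns are modelled. Among close relatives with few repeated substitutions, that may move weak nodes but should rarely overturn strongly supported major clades.

Homology is less secure in length-variable spacers, where misaligned repeats or small inversions can mimic several shared substitutions. To create a false major clade, such errors would have to dominate the signal from several thousand positions. Visual checking and removal of the most divergent rps16-trnQ stretch address the likeliest source, leaving little reason to expect this.

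The method also suits fresh DNA better than herbarium DNA, which is fragmented and more vulnerable to contamination. Plastid DNA is abundant, however, and blanks and bidirectional reads guard against contamination and reading errors. Failed amplifications would mostly make individual accessions harder to place, and scattered damage would be very unlikely to unite many of them.

The well-supported clades can thus be accepted as the main chloroplast lineages among the sampled Drosanthemum, which meets the stated aim. Poor resolution inside them means that these regions contain too few informative changes to order the closer relationships. That is compatible with recent or rapid diversification, but does not demonstrate it or show that the species are indistinct. Whether the lineages also match the species tree is a separate question for nuclear data, since hybridization and incomplete lineage sorting can separate the two histories.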